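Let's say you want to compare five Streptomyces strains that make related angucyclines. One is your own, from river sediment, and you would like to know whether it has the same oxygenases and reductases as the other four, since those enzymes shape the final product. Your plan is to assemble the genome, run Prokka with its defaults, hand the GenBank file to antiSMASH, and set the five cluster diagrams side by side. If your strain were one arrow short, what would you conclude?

You would be tempted to say that it had lost an enzyme. But ask who drew the arrows. When you give antiSMASH an annotation, it uses the genes in that file. And Prokka, by default, deletes any coding sequence that overlaps a predicted RNA, whichever strand it is on. A tRNA of under a hundred bases can erase a gene many times its length. In some angucycline clusters, exactly this happens to gcnM, an oxygenase-reductase gene.

So here is the thing to remember. Give antiSMASH the DNA with no annotation, and let it find the genes. You type `antismash --taxon bacteria --genefinding-tool prodigal --output-dir river river.fasta`. Then do it for the other four, because their files could be short of a gene too.

Next, work out which genes correspond, using protein similarity and their order along the cluster. If you want your old locus tags, map them back by position and strand. If an arrow is still missing, take a relative's protein and search your assembly with tblastn before you tell anyone it has gone.

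To see whether your first diagram misled you, compare the Prokka-based run with the FASTA run, coordinate by coordinate. If the lists agree, that region was fine. If a lone tRNA in one becomes a full-length gene in the other, you have found the omission.

Is that tRNA real? Possibly not, if its stems pair badly, it faces against a conserved gene, and the genome has better copies. But Prokka would have removed the gene in either case, so your count comes out the same. Whether the enzyme works is a separate question, for the bench.

For your river strain, then, if the arrow comes back and has close homologues in the other four, score it as present and flag the clash with the tRNA.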